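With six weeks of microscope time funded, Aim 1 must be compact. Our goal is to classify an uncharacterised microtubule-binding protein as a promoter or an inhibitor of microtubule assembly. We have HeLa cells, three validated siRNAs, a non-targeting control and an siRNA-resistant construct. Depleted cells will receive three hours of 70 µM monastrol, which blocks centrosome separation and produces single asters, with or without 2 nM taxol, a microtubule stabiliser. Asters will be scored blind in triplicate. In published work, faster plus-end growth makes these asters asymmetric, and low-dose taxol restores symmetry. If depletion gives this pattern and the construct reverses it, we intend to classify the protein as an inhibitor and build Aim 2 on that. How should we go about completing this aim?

Off-target silencing is my first concern, but does it survive this design? Three siRNAs are unlikely to share an accidental target, and reversal by the resistant construct would tie the phenotype to the protein. Blind scoring in triplicate likewise deals reasonably with the subjectivity of judging asters. Neither worries me further.

What, then, would asymmetry tell me? Faster plus-end growth produces asymmetric asters, but the classification needs the converse to hold. An aster's shape depends on microtubule length, number, anchoring and the forces exerted at chromosomes and the cortex. Losing an assembly promoter could leave sparse, short or unstable microtubules that balance those forces poorly. Losing an inhibitor could leave overgrown ones that push the centre aside. Opposite defects could therefore give a similar picture.

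Does taxol separate them? At low nanomolar concentrations it damps both growth and shortening. It could restore symmetry by restraining excessive growth, but it could also do so by stabilising microtubules that have lost a supporting protein. Indeed, a stabiliser compensating for a missing promoter is a very natural outcome, although labs differ on whether losing a promoter actually gives this pattern. The construct cannot settle this either, since replacing the protein should reverse the defect whichever way it acts. Every control could work perfectly while Aim 2 was built on the wrong sign.

Is there a more direct measurement that fits six weeks? Fluorescent EB3 marks growing plus ends, and imaging every second or two for a minute gives their speed. Twenty cells in each of five conditions, repeated three times, makes 300 short movies, which should take well under two weeks of microscope time.

I would keep the aster assay as supporting evidence and base the classification on EB3 tracking in monastrol-treated control, depleted and rescued cells without taxol. Faster growth after depletion, reversed by the construct, would support an inhibitor, while slower growth would support a promoter. Unchanged speed would leave it unclassified. I cannot predict which will emerge, but I am confident that aster shape alone cannot decide.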